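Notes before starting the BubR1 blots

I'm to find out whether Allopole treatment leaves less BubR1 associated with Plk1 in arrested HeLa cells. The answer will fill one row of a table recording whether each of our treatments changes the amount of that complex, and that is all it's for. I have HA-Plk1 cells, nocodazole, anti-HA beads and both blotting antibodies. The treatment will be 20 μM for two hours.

A BubR1 band in a Plk1 pull-down arises when BubR1 carries a phosphorylated docking site and the bait's polo-box domain holds on to it through the washes. The band can weaken because the domain is blocked or because less BubR1 is in a form that binds.

That ambiguity matters when someone wants to claim direct blockade. With this treatment in arrested HeLa, even drug-resistant Plk1 brings down less phosphorylated BubR1, Bub1 and Cdc25C, by somewhere between a third and more than half. Experience differs among labs, so for a mechanistic claim I'd check drug against vehicle on resistant bait myself, and rest the conclusion on a purified binding assay.

But my table asks only whether treatment changes the amount of complex. BubR1 lost indirectly is no longer associated with Plk1, just like BubR1 lost through blockade. Both count, so an ordinary co-immunoprecipitation measures exactly what I need.

1. I'll arrest matched HA-Plk1 cultures with nocodazole.
2. Keeping them in nocodazole, I'll give one 20 μM Allopole and the other the same volume of vehicle for two hours.
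3. I'll lyse them cold with protease and phosphatase inhibitors, and save some of each input.
4. I'll incubate equal amounts of lysate with anti-HA beads and wash them identically, including untagged cells to show background.
5. I'll blot for BubR1 and HA, keeping the signals within the linear range.
6. I'll divide BubR1 by precipitated HA-Plk1 and compare treated with vehicle across independent repeats.

If the ratio is consistently lower, the row will read "Allopole treatment reduces Plk1–BubR1 association." I'll seed the cells and use the standard protocol.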